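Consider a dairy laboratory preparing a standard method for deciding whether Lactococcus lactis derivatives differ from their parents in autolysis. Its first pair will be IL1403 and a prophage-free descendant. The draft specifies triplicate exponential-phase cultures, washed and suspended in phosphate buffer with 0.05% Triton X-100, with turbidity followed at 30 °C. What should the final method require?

The method should require buffer with and without Triton, each at 30 and 37 °C. As drafted, it would miss the difference in its very first pair. Prophage-free IL1403 lyses faster than its parent in plain buffer at 37 °C, whereas detergent makes them lyse alike, and both lyse weakly in plain buffer at 30 °C.

For each condition, compare percentage loss of blank-corrected OD600 between strains against the variation among cultures. Make the detergent-free 37 °C comparison mandatory before any pair is reported as alike.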